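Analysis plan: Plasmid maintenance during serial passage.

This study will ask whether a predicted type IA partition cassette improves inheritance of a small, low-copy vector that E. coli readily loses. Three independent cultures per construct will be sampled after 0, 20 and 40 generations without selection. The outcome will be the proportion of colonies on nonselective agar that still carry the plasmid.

Ordinarily, a direct clone is compared with empty vector, but spreading ParB can silence backbone genes and produce a false negative. Our primary comparison will instead use a lacIq backbone, either empty or carrying the cassette between two symmetric, high-affinity lac operators. Replication and marker genes will lie outside them, and media will be inducer-free. Plasmid-borne lacIq is required because operators need plentiful LacI to halt ParB. Since this safeguard is not widely validated, both constructs will also run without lacIq, but failure there will not count as evidence of inactivity.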